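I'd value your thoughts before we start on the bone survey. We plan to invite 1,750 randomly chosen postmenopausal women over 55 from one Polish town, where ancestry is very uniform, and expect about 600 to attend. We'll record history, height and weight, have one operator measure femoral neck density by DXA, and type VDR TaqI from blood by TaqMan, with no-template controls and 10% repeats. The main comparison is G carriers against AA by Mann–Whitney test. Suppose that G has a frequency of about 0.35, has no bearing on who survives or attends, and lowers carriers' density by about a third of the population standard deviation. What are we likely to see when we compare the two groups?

Alleles are dealt at conception, so with uniform ancestry and no effect on survival or attendance, genotype should sort your women essentially at random. Could age, build or vitamin D still skew an unadjusted comparison? Chance imbalances will be small and are already allowed for in the P value, and anything the genotype itself changes is part of its effect.

You should get roughly 345 carriers and 255 AA women, giving a standard error near 0.08 standard deviations. Your effect is four times that, so power is above 95%. Expect widely overlapping distributions, with carriers lower by roughly 0.04 g/cm² and a clearly significant Mann–Whitney result, probably at P below 0.001.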